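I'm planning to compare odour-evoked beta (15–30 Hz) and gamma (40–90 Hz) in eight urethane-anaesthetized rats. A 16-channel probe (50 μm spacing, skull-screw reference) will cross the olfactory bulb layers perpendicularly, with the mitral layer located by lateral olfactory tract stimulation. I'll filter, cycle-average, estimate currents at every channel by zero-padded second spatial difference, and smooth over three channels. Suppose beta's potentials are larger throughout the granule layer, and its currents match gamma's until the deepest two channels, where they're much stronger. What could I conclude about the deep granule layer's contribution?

The difference appears only in the last two channels, so I'd look at what the calculation does there. A second difference needs a neighbour on each side, and zero padding supplies a fictitious 0 V beyond channel 16. You get V15 − 2V16, which is roughly −V16 when the potential changes slowly with depth. That channel therefore reports the potential itself as a current. Against a skull screw, granule layer potentials are far from zero, so this term can easily swamp the real curvature.

Would both rhythms share the error? Not equally, because beta's potentials are larger, and so is its false current. Three-channel smoothing then carries it into channel 15, giving exactly your two-channel pattern. Wherever the estimate is valid, the rhythms match.

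I'd recompute without padding, keep only channels 3–14 after smoothing, and advance the probe or use a longer one so that this depth has several contacts beyond it. As it stands, you couldn't conclude that the deep granule layer contributes more to beta, because the padding alone would produce that excess.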